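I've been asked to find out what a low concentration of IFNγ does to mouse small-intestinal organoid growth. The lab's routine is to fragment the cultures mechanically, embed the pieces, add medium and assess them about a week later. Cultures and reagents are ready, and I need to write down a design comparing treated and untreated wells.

What would a lower final count actually tell me? It could mean that fragments never established, which says little about how organoids grow. That is a real risk if IFNγ goes in with the first medium, because freshly damaged pieces are sensitive to as little as 0.25 ng/mL. My controls would be equally damaged, but the harm needs both damage and cytokine, so I couldn't subtract it.

Recovery therefore comes first. Ninety cytokine-free minutes is the minimum, and I'll give every well 24 hours for margin. Then I'll take starting counts, apply 0.25 ng/mL or vehicle, and feed again two days on.

I also need an end point for exposure. Stem cells can dwindle by five days, so I'll withdraw IFNγ after four, without assuming that makes it harmless. On day 6 I'll score area and number separately.

The support for this timing is narrow and the mechanism is unknown. My pilot will include both treatments given immediately as well, and I'll compare viable organoids per fragment seeded. If IFNγ lowers that fraction even after recovery, I'll revisit the delay and dose.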